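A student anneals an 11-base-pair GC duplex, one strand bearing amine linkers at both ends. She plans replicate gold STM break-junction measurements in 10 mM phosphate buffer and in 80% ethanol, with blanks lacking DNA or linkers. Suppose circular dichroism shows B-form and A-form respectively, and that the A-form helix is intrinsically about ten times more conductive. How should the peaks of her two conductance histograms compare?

The molecule must first remain a duplex. Because one strand carries both linkers, it could bridge the electrodes without its partner, and neither blank tests for that. However, an 11-base-pair GC duplex should melt well above room temperature, and circular dichroism shows helices in both media. Leftover single strands are poorly stacked and should give weak, scattered signals rather than a competing peak. A measurement of that strand alone would confirm this.

The duplex must next reach the gold. In 80% ethanol, some may aggregate or precipitate, depending on the salt present. That would reduce the fraction of traces containing a bridge, but each plateau still reports an individual junction. Losses therefore change the number of counts, not the conductance at which they collect.

Once bound, the helix is measured together with its contacts and under some tension. To erase the difference, adsorption or pulling would have to convert most A-form bridges to another structure, or the contacts would have to become about tenfold worse in ethanol. The solvent favouring A-form still surrounds the junction, and the amine-gold chemistry is unchanged. These contacts also act largely as a common factor in transmission, rather than as a fixed series resistor that masks the helix. Modest shifts and broadening are more likely than cancellation.

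The ethanol peak should therefore lie at roughly ten times the conductance of the buffer peak, about one decade higher on a logarithmic axis. Peak heights and widths may differ, and the blanks should show no corresponding peak.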